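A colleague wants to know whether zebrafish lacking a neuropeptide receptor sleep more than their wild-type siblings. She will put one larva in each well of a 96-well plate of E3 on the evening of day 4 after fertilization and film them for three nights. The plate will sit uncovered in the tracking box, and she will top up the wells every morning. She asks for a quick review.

I would change the plate handling. Larvae behave more robustly, and for longer, under optical adhesive film than in wells topped up daily, without apparent harm. Salt levels rising and falling with each refill may be responsible, but she can choose without settling that. She should first record one clutch for all three nights, half sealed without refills and half handled as planned, excluding wells with bubbles. If sealed larvae match or beat their siblings in survival, last-day activity and day/night contrast, and she can spare the excluded wells, she should seal the mutant experiment.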